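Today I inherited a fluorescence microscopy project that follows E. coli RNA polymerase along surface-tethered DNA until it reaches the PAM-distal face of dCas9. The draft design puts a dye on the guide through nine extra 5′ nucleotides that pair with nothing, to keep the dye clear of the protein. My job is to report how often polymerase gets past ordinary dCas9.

That linker would change the quantity I am measuring. Polymerase rezips the bubble from this side, and an unpaired 5′ tail raises read-through, probably by helping the guide start peeling away. Making the linker pair with the displaced strand would bias things the other way, since bridging the bubble strengthens the block. I will label the protein instead, use an unextended guide, and check that the label leaves blocking unchanged. The tail evidence is limited, so I will also run the linker guide alongside under identical chase and GreB conditions.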